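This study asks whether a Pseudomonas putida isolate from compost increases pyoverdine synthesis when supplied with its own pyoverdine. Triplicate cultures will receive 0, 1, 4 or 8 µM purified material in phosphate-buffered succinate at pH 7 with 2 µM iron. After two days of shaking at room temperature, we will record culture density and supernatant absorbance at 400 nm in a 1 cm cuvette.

The primary comparison will use cultures given freshly dissolved, filtered ferrous sulfate, added after the pyoverdine so that binding can precede precipitation. No synthetic chelator will be included, since this salt can sustain repression for the whole incubation despite aeration.

Parallel ferric chloride cultures will be analyzed separately. Their untreated controls are expected to be iron-limited and strongly induced, so iron delivery by pyoverdine could reverse the sign of the effect. A decrease there will not count against induction.

Net synthesis in µM will be calculated as A400/0.019 minus the dose. We will report each dose's difference from its same-salt control, with a confidence interval.

The run is valid only if untreated ferrous cultures grow with negligible synthesis. Because that baseline is not established across strains, failure will trigger titration to the lowest repressing iron concentration.

Induction at 1 µM will count against simple sequestration only if the remaining 1 µM iron represses synthesis when tested alone. We will claim neither that iron stayed ferrous nor that receptor-mediated feedback is proven.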